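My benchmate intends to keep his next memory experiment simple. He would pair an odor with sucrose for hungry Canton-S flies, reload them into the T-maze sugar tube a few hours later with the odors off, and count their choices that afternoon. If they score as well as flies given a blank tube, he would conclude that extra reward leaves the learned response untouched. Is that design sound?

His design would miss the effect. Hungry Canton-S flies keep their learned approach after sucrose in maze tubes, yet lose some or all of it after sucrose in an agar housing vial. What makes the vial effective remains an open question.

He should move the extra feeding into agar vials lined with dried-sucrose paper, for five minutes, three hours after training. The vials must be unscented, since a novel odor prevents the decline. He should run plain-paper vials alongside, return both sets to sugar-free agar, and compare their odor choices at six hours.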